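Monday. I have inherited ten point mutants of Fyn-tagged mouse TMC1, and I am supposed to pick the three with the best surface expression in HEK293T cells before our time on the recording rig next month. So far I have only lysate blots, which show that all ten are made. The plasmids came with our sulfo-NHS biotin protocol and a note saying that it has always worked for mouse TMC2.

That protocol was proven on TMC2, which tells me nothing about labeling these constructs. Mouse TMC1 takes little biotin even when delivered, perhaps because its outer lysines are inaccessible, so I could discard good mutants. Unless surface-targeted parent labels well above ER-retained parent, I'll use confocal imaging of mCherry fusions with EGFP-CAAX, including both controls. Per cell, I'll divide marker intensity where both channels clear threshold by all above-threshold marker intensity. Fine ranking is unvalidated, so close scores tie. My favorites must then beat the retained control on blots of isolated plasma membrane.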